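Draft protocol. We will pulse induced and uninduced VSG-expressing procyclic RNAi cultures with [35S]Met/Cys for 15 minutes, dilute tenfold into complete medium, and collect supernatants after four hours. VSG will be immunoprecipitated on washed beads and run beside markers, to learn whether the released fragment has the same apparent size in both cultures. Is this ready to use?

Comments. Serum proteins could distort the lanes, but the washed immunoprecipitates leave most of them behind.

The draft does rely on a reduction to serve as a stop, and activity that survives such a step keeps adding product. In some of these lines, labeling persists for up to half an hour after dilution, making transport look slow. It may well happen here.

To mislead you, though, it needs a conclusion drawn from band intensity or timing. Yours comes from band position, and a molecule migrates the same way whether it was labeled during the pulse or shortly afterward. Proceed as drafted.

1. Add nine volumes of prewarmed complete medium after the pulse.
2. At four hours, pellet the cells and immunoprecipitate the supernatants.
3. Run the samples in adjacent lanes and compare their mobility.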